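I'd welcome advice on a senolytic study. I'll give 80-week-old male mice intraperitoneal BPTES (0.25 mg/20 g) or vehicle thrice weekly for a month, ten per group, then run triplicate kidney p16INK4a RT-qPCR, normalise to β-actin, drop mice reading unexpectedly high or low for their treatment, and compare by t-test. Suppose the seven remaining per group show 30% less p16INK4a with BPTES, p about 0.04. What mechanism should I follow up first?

Before choosing a mechanism, I need to see how ten mice per group became seven. Calling a reading unexpected for its treatment uses the hypothesis to select the data. If I expect BPTES to lower p16INK4a, high treated values and low vehicle values will look wrong, and removing them pushes the means apart. Even symmetrical trimming shrinks the apparent variance and invalidates the ordinary t-test.

Could that produce the whole result? Kidney p16INK4a varies widely in old mice, so I'll take a standard deviation of 40% of the mean as a rough illustration. Dropping the highest three of ten lowers a group's mean by roughly half a standard deviation, and dropping the lowest three raises the other by the same amount. Two identical populations would then read about 80 and 120, an apparent reduction of a third, with tighter scatter as well. That is the extreme version, but it matches your effect, and milder selection could easily carry a chance difference to p of 0.04. Technical triplicates cannot protect against this, because the variation is between animals.

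I also wonder about β-actin, which can shift with renal fibrosis or inflammation. It would need to rise by about half a cycle's worth of expression to explain the result. That is possible and easy to check with other reference genes, but I have no particular reason to expect it, whereas the exclusions are built into the plan.

I would not follow up any mechanism yet, because this result would not establish that BPTES lowers p16INK4a. I would analyse all twenty mice on the ΔCt scale, excluding only technical failures defined without reference to treatment, and report the confidence interval. Most likely the difference will shrink and lose significance. If it survives and holds in a fresh cohort, I would first test whether p16-positive cells actually disappear, since lower bulk RNA alone does not demonstrate senolysis.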